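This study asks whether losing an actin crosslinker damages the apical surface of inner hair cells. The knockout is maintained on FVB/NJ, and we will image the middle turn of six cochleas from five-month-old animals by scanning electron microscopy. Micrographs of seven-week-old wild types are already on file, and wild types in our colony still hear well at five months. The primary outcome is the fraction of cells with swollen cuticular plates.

Swelling will be defined against five-month-old wild-type littermates, imaged at the same position and angle. The archive would inflate our count, because normal FVB/NJ plates can enlarge and grow a small knob by about four months despite good hearing. That observation comes from one colony, so our controls will test it here. We will record area and knobs separately. Since surface views can confuse aging with swelling, ambiguous bulges will go to transmission electron microscopy of radial sections. A uniformly dense plate will count as normal, and a discontinuous or displaced one as pathological.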